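How inactive is an inactive analogue? L-serine prolongs the survival of non-dividing yeast, and its mirror image, which cannot replace it as a nutrient, seems an ideal control. Yet at high doses D-serine also extends survival, for unknown reasons, so comparing the two understates the benefit.

Similarly, a protein that blocks synaptic release in fly neurons is routinely compared with a disabled version. The disabled protein can itself change branching slightly, possibly through residual activity, and obscure a subtle effect. In both cases, the baseline has travelled partway with the treatment.

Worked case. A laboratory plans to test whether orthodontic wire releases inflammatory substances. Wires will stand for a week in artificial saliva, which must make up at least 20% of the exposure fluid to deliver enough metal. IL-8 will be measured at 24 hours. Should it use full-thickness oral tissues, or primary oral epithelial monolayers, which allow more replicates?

Wire-free saliva corresponds to the two analogues: it lacks the ingredient of interest but need not lack activity. If it stimulates the cells, the wire's contribution may be underestimated, however many replicates are run.

Which model is vulnerable must be learned by measurement. On limited evidence, even protein-free saliva at 5–20% can raise monolayer IL-8 up to about 15-fold without loss of viability, whereas tissues show no consistent rise.

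Prefer the tissues, with complete saliva containing mucin and enzymes. Because saliva can still lower their IL-6 and, undiluted, raise an oxidative stress marker, test 20–100% blanks apically against buffer and air-exposed tissues for every endpoint. Select a percentage within a preset tolerance, and verify that a known inflammatory stimulus remains detectable.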